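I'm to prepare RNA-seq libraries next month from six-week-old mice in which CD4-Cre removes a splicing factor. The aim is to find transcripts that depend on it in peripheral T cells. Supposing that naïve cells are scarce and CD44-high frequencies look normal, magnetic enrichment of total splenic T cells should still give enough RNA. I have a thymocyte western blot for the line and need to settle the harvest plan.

Whose RNA would I be sequencing? With naïve cells depleted, the CD44-high cells could be undeleted escapees, even at six weeks and at normal frequencies. Bulk libraries could then look misleadingly like wild type, whatever the thymic blot shows.

First I'll sort naïve, CD62L+CD44+ and CD62L−CD44+ fractions from both CD4 and CD8 cells of six-week-old mice, and PCR their DNA for floxed versus deleted alleles. Takeover by undeleted cells would tell me that mutants persist or compete poorly. I'll make libraries from the fractions with confirmed deletion, alongside matching control fractions.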